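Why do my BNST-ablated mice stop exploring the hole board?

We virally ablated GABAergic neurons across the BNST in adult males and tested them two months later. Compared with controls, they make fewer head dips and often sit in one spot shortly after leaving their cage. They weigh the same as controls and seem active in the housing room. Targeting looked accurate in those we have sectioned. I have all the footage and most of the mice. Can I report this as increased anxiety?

Best answer: You need to assess seizures first, above all with video-EEG during the test. Chronic loss of inhibitory BNST or central amygdala neurons can make mice epileptic within one to two months, probably by disinhibiting the posterior basolateral amygdala. New environments appear to provoke attacks. Both a seizure and the suppression following it can stop exploration, even in a well-targeted mouse that looks healthy at home.

1. Have someone unaware of group review the footage, transfers included. Use modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Search colony records for unexplained losses, since this epilepsy can be fatal.
2. Give ablated and control mice frontal and parietal screw electrodes, referenced over the cerebellum. Acquire EEG at 1 kHz, synchronized to the camera, because footage alone misses subtle seizures.
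3. Once they have healed, record several days in the home cage and continue through the move to an unfamiliar board and the entire session. This is the step you cannot skip.
4. Define detection thresholds using baselines and controls. Lay each sitting bout over the EEG and look for spikes. High-amplitude discharges followed by flattening mark generalized seizures.
5. State the fraction of each group that seized. Show head dips per minute with and without ictal and postictal time, letting EEG recovery determine where each exclusion ends.
6. For claims about normal BNST function, follow up with acute reversible silencing or an earlier time point. Both still need EEG.

A deficit that survives exclusion may still result from chronic epilepsy, and a short negative recording can miss infrequent or deep seizures. The evidence is also narrow. The novelty effect is unquantified, the impact on anxiety scores is unmeasured, and the risk may differ for females, partial lesions or small cell subtypes. Compare events per hour at home and on the board to check your own cohort.

Meanwhile, report reduced head dipping after ablation, and list seizures among the possible explanations.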